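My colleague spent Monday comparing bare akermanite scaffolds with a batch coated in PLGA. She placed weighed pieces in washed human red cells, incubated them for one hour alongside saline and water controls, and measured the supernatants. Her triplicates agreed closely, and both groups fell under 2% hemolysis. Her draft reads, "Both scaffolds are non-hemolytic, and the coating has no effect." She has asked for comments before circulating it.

Her measurements support only the sentence "No hemolysis was detected at one hour." Akermanite goes on reacting with its medium long after that. A scaffold that appears harmless early can destroy tens of percent of the cells within a day, while a coated version may destroy far fewer. Both of her claims therefore need a 24-hour measurement.

I would ask her to repeat the work as follows.

1. Assign each material three tubes for one hour and three more for 24 hours, preferably repeating with several donors.
2. Load all tubes alike. She could start with 90 mg of scaffold in 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline, although this loading is not validated.
3. Make a saline negative, a water-lysed positive and cell-free scaffold blanks for each duration. One-hour controls cannot correct for a night of cell deterioration and particle shedding.
4. Hold the tubes at 37 °C. When each set is due, spin down the cells, transfer the supernatant and spin it again.
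5. Obtain A by subtracting absorbance at 700 nm from absorbance at 541 nm and then removing the matching blank.
6. Compute hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative), with all terms from the same duration.

She should also measure supernatant pH and leave spare scaffolds in dilute lysate for 24 hours, because a surface that binds or degrades hemoglobin can look protective. Appreciable lysis in the overnight negative means starting again with fresher cells. If both materials lyse nearly everything, she should lower the loading.

The revised draft should present both times and base the coating comparison on the second. It should acknowledge that the customary limits, under 2% for non-hemolytic and over 5% for hemolytic, were meant for short assays. Little evidence exists on how large late lysis usually is, and a sealed tube without plasma cannot prove harm in the body.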